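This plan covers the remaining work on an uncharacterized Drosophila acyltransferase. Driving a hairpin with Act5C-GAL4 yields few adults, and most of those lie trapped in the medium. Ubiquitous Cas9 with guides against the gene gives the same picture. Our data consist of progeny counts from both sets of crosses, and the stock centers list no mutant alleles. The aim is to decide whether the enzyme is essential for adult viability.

We will claim essentiality only after testing germline nulls, because unrelated side effects of RNAi and somatic CRISPR can both leave flies trapped in food. We will combine two independent, sequenced null alleles and score the flies at the original temperature, inverting vials before eclosion. If they share the defect, we will report a requirement. If they are healthy, we will run each reagent in null and wild-type backgrounds. Protection of nulls would fit genetic compensation, whereas continued sickness without a functional target would expose that reagent's effect as an artifact.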